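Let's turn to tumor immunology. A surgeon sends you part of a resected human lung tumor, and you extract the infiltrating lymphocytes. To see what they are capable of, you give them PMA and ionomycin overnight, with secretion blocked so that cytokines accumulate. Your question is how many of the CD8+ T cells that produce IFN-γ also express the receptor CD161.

Ordinarily you would stain a receptor before fixing, but here you would undercount it, because activation this strong apparently pulls CD161 into the cell. So let the antibody follow it. Fix and permeabilize with Foxp3 buffers, then add clone DX12 alongside your IFN-γ antibody for 30 minutes at 4°C. Now ask what share of the CD8+ producers is CD161+, remembering that you are seeing both surface and internal protein. You may not get everything back, and the supporting data are sparse, so test both staining orders on your tumor lymphocytes, with and without stimulation.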